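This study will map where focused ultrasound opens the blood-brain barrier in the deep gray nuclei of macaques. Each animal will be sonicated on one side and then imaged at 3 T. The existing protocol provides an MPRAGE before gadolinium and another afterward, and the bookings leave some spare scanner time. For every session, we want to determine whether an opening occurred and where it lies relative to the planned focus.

We will add a post-contrast T1-weighted 3D variable-flip-angle turbo spin echo scan (T1-SPACE). Openings in this tissue can be difficult to see on MPRAGE while appearing as distinct foci on SPACE, so MPRAGE alone could lead us to score a success as a failure. The reason may be darker flowing blood or a stronger response to low gadolinium concentrations.

**Acquisition.** Anatomical and any oxygenation scans will come first. About 2.5 hours after sonication, we will inject gadolinium at 0.2 mL/kg, having confirmed that this volume delivers the intended dose of our agent. SPACE will use TR 700 ms, TE 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view. The delay from injection to scanning will be fixed.

**Outlining.** Both post-contrast images will be registered to the pre-contrast MPRAGE. A reader will search along the beam path and trace enhancement by hand. Each focus will be inspected in three planes and against the untreated hemisphere, because slow veins can stay bright and capillary blood is not reliably suppressed.

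**Sequence comparison.** The advantage rests on limited visual evidence, results differ between labs, and more accurate outlines have not been established. Our first two to four sessions will therefore compare the sequences at matched resolution and similar duration, in alternating order. We will calculate contrast-to-noise as the mean target signal minus the mean mirror-region signal, divided by the noise standard deviation. We will also compare outlines drawn blind to the treated side and count false foci in the untreated hemisphere. If the better result follows scan order, we will repeat the comparison with the same post-injection delay for each sequence.

**Decision.** SPACE will become the outlining scan if it wins in both orders. Otherwise, we will retain MPRAGE, with pre-contrast subtraction and vessel masking as needed.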